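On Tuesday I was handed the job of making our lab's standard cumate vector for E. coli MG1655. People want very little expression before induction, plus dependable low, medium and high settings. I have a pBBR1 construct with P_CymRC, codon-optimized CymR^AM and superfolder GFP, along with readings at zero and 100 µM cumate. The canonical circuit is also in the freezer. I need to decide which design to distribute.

I am tempted to distribute the construct as it stands, but two doses tell me nothing about the middle settings. Its repressor also works against both requests, because S110G and A171V bring extra basal expression and a shorter titration range on pBBR1.

I'll order primers for G110S and V171A. Position 171 matters most, but S110G causes leak by itself, so both must go back. The promoter and codon optimization stay, since this hybrid should be tighter than the freezer circuit too. I couldn't credit that advantage to the promoter alone, as the cassettes differ elsewhere.

Repressor abundance might change the order, so I'll test the hybrid beside both parents on our backbone. I'll use solvent, 3, 6, 12, 25, 50, 100 and 200 µM cumate, adding higher doses if necessary. From (fluorescence − blank)/(OD600 − blank), I'll record floor, ceiling and graded span.

Before calling anything off, I want a western and an uninduced LacZ assay in a lacZ deletion strain against an enzyme-free control. Anyone troubled by the remaining activity should try integrating a single copy and rechecking.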